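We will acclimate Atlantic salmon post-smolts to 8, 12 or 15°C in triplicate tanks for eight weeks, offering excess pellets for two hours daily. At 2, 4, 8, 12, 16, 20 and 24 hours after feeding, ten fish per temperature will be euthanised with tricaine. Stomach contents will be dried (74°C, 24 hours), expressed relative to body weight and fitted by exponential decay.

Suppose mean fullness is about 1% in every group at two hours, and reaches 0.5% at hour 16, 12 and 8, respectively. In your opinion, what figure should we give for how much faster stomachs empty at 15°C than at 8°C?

Serial sampling follows the loss of dry food from the stomach, and an exponential fit summarises it as a rate constant equal to ln 2 divided by the halving time. Here the clock starts at hour two, when all groups hold 1%, so halving takes 14, 10 and 6 hours at 8, 12 and 15°C. The corresponding constants are about 0.050, 0.069 and 0.116 per hour.

Stomachs may not empty exponentially, but model choice would matter mainly if the groups began at different fullness or the halving times were extrapolated. These groups cover the same decline within the sampled period. A linear model gives 0.036 and 0.083 percentage points per hour at 8 and 15°C, which is the same ratio of 14 to 6, and a square-root model also gives that ratio.

Report that stomachs emptied about 2.3 times as fast at 15°C as at 8°C, with the halving time falling from about 14 to 6 hours, and take the confidence interval from the replicate tanks.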